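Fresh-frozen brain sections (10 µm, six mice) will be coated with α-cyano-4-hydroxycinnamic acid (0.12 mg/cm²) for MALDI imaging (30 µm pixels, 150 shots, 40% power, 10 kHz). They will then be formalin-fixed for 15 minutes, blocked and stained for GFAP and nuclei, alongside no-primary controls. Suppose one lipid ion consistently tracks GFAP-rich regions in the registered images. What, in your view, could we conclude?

The first consideration is whether staining after MALDI still represents the original GFAP distribution. Laser exposure can damage tissue, and 40% power does not specify a fluence. However, the matrix absorbs much of the energy, and GFAP is an abundant, robust filament protein distributed through the 10 µm section. Substantial damage would tend to produce a raster pattern or general signal loss, rather than anatomically sensible staining that follows one ion across six mice.

Residual matrix or tissue autofluorescence could also imitate staining. This thin coating should largely wash away during fixation, blocking and rinsing, and any fluorescence strong enough to explain the pattern would appear in the no-primary controls. Lipid loss during staining is immaterial because the spectra have already been acquired.

The more important limit concerns cellular attribution. A 30 µm pixel contains astrocyte processes mixed with axons, myelin and other cells. GFAP is also naturally prominent in white matter and at brain surfaces, so a myelin lipid, or one that ionises more readily in those regions, could track it without residing in astrocytes. Comparing GFAP-rich and GFAP-poor pixels within one anatomical region would help distinguish these possibilities.

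With clean controls and preserved morphology, the supported conclusion is that this lipid ion's signal is reproducibly enriched in GFAP-rich regions of the same sections, at roughly 30 µm resolution. It is a reasonable candidate for an astrocyte-associated lipid. Naming the molecule would require accurate mass and fragmentation, and placing it within astrocytes would require finer imaging or analysis of isolated cells.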